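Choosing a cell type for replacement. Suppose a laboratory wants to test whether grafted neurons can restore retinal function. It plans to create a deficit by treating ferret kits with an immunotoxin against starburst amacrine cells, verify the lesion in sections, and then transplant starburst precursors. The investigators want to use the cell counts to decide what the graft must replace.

A replacement plan needs a complete inventory of the lesion. In developing ferret retina, a starburst immunotoxin depletes horizontal cells as severely as its target, although its antibody labels selectively and most ganglion cells survive. Starburst counts alone therefore understate what is missing.

Compare treated and saline retinae at equal eccentricity, measuring thickness and counting every layer with ChAT, Brn3a, recoverin, calbindin and calretinin. The last two reveal horizontal cells at the inner nuclear layer's outer boundary. Define the deficit as treatment-induced, and base the graft plan on the full list of depleted classes.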